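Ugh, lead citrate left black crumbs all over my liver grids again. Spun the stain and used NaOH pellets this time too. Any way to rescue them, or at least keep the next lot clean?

Those crumbs are probably lead carbonate, which often comes off. Try one grid on 10% acetic acid for about a minute, rinse well and restain. If the beam has baked them on, recutting is easier.

Since you already spin and use pellets, I'd check these next:

- Rinse water carries CO2, so use it freshly boiled and cooled. Stain for 2 to 5 minutes, dip immediately in 0.02 M NaOH, then rinse in three changes of water.
- Old stain can keep precipitating after spinning. Make it fresh, near pH 12, and pass it through a 0.22 µm filter.
- Uranyl acetate carryover also leaves deposits, so wash thoroughly before the lead.

Look at an unstained section first. If it has crumbs too, suspect fixation deposits or a dirty knife boat.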